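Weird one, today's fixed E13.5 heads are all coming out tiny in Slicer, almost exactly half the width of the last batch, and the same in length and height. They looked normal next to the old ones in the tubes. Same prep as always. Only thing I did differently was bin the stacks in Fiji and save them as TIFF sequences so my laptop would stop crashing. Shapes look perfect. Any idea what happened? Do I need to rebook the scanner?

You shouldn't need to rebook. This is almost certainly a voxel size error. Binning by two doubles the voxel size, but TIFF sequences don't reliably carry that into Slicer. If the original spacing was used for the binned data, every dimension would halve while the shape stayed perfect.

1. Find the original voxel size in the scan or reconstruction log.

2. Compare the pixel dimensions and slice count before and after binning. Since all three measurements halved, I'd expect you binned by two in X, Y and Z.

3. In Slicer's Volumes module, open Volume Information and set Image Spacing to twice the original on each binned axis. Slicer uses millimetres, so a 9 µm scan would become 0.018 mm.

4. Remeasure one head, then save as NRRD, which keeps the spacing with the image.

If the size is still off, open one unbinned original in Fiji as a virtual stack, which spares your laptop's memory. Measure the head width in pixels and multiply by the logged voxel size to get the value Slicer should show.

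Any landmarks, segmentations or models you've already made won't rescale with the volume. Apply a transform that scales them by two, check that they line up with the corrected head, and harden it before exporting measurements.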